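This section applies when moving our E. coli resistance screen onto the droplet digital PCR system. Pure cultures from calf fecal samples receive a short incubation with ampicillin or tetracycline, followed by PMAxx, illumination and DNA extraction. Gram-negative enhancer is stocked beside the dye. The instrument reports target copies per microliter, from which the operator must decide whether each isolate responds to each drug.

Most people would first add enhancer throughout and check live against heat-killed cells. Those controls can pass even when ampicillin plus enhancer lets dye silence resistant cells. Counting droplets cannot restore DNA blocked beforehand.

1. Incubate known resistant and susceptible strains (about 10^7 CFU/mL, 30 minutes, 37°C) with and without 16 µg/mL ampicillin or 8 µg/mL tetracycline. Only exposed resistant cells reveal false susceptibility.
2. Compare no dye, 25 µM PMAxx, and PMAxx with 1× enhancer, to isolate each reagent's effect. Allow 10 minutes dark, then 10 minutes illuminated on ice. Include heat-killed and no-template controls.
3. Divide copies with dye by copies without, to correct for input.
4. For each drug, adopt the condition that keeps exposed resistant cells near live values while suppressing susceptible cells. Expect to omit enhancer for ampicillin. Expect to need it for tetracycline, where susceptible cells can otherwise exclude dye.
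5. Run both exposed strains every time. If either fails, record "indeterminate," correct and repeat.
6. Keep calls presumptive until checked against broth microdilution, because these settings rest on limited evidence from other readouts.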